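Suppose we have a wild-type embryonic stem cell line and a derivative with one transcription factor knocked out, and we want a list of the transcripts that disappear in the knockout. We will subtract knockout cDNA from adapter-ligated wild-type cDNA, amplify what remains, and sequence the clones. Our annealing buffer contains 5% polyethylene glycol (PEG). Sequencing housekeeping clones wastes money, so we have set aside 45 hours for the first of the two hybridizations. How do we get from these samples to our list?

Bring the PEG up to 15% at the moment you pool for the second hybridization. Your whole gene list depends on that addition. In suppression subtractive hybridization of embryonic stem cell cDNA, staying at 5% after a first step longer than about 18 hours gives no amplifiable library. You might expect fewer, cleaner clones, but you would have nothing to sequence. Probably too few single strands remain to form the hybrids with two different adapters that PCR needs.

So, wild type is your tester and knockout is your driver. Denature each of the two tester portions with a 35-fold excess of driver and anneal for 45 hours in 5% PEG. Pool them without denaturing again, and add a quarter of the pooled volume of 55% PEG. Anneal for 24 hours more, then amplify.

The library now amplifies, and enrichment of a transcript absent from the driver improves more than tenfold. That figure is for complete absence, so don't apply it to targets that merely dip. Keep your long first step, add the PEG, and sequence from that library.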